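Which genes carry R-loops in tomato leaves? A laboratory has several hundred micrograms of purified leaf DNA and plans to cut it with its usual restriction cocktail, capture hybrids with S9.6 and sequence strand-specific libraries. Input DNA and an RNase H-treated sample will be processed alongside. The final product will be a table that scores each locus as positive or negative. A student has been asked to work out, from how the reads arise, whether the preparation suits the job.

Start with a hybrid that occupies positions a to b. Restriction enzymes cut the flanking duplex at the nearest available sites, L on the left and R on the right. The antibody can then recover flanking DNA along with the hybrid, so the peak may extend from L to R. Its excess width can reach (a − L) + (R − b).

That excess matters when a and b are the quantities sought. In that case, one would cut at the junctions with mung bean nuclease, using 5 U in 100 µl overnight at 37 °C, and avoid S1, which can misplace them.

Here, however, the table records only whether a locus is positive. Neither a nor b enters that score, and the fragment is captured wherever the hybrid lies within it. DNA is also plentiful. It follows that restriction digestion is adequate.

The student should therefore use the usual cocktail, immunoprecipitate, sequence and call enrichment over input on each strand. A locus counts as positive when it is enriched and RNase H pretreatment abolishes its signal.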